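Clumps in a flow chamber seem to show that a bacterial mutant still makes some biofilm. They may only have settled there, because the flow used for growth is too weak to shift them. Flushing all channels faster reveals which are attached.

A high tension-probe reading at a cell's outline similarly suggests protrusive force. Yet it appears at retracting edges too, probably because the image includes free membrane rising from the glass, which reads higher anyway. In each case, adjacent material is apparently booked to the wrong structure.

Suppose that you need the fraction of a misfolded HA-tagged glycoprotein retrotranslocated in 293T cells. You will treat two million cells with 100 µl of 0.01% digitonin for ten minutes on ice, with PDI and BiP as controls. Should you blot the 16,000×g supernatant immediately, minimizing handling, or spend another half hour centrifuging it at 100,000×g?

A mild separation is being trusted to define a compartment, and whatever it fails to remove will be added to the answer. The slow spin resembles the gentle flow, and transport vesicles are the leftover clumps or stray membrane. Their cargo looks retrotranslocated, and can account for anything from a little of the band to all of it.

Take the longer route. The first supernatant gives only an upper bound on extracted free protein, even when PDI and BiP stay entirely in the pellet.

1. Spin at 16,000×g for 10 minutes, saving the pellet and a supernatant aliquot.
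2. Spin the remainder at 100,000×g for 30 minutes at 4°C.
3. Confirm that the final supernatant contains Hsp90 but lacks the vesicle marker ERGIC-53.
4. Incubate both supernatants with 0.3 mg/ml trypsin for an hour at 4°C, with and without Triton X-100. Free substrate should disappear without detergent.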